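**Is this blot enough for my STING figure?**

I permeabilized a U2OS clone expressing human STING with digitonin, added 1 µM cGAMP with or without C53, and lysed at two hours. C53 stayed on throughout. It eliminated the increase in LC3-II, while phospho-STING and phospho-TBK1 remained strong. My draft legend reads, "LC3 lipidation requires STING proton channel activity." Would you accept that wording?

**Best answer:** For now, I would write, "LC3 lipidation is separable from TBK1 signaling." Simultaneous C53 can almost completely prevent STING from reaching the Golgi, leaving it in puncta that still support both phosphorylations. Since lipidation mostly happens beyond the Golgi, that alone could erase your band. The block has been seen in few lines and other labs' results are mixed, so test your clone.

To support the stronger legend, change the timing.

1. Locate the Golgi peak by staining STING and Golgin97 over a two-hour cGAMP time course. Expect about 30 minutes, and confirm that LC3 puncta have not formed. Avoid TGN46, which leaves the Golgi when STING is activated.
2. Give cGAMP alone for 5–10 minutes in digitonin buffer, then restore plain medium.
3. Add C53 at the peak, and lyse two hours after stimulation. Include cGAMP-only, C53-only and simultaneous lanes.
4. Verify on confocal sections that STING moves into and out of the Golgi, and check channel block with lyso-pHluorin.

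If LC3-II still fails to rise while transport continues, the result supports channel dependence.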